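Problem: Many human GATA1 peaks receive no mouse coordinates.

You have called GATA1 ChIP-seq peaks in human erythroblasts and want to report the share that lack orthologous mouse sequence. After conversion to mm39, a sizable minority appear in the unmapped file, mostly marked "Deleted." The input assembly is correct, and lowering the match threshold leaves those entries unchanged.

Cause: "Deleted" says that these chains do not cover the region. An independently constructed alignment may cover it, even one with the same overall mapping rate, because pipelines find and filter matches differently.

Fix: Keep a liftOver run at minMatch 0.1. On matching assemblies, query every peak against a multispecies alignment that was not derived from those chains, such as Ensembl EPO. Accept peaks with at least one base aligned to a mouse base. Take the union of the successes, and report only what remains as "not alignable by either method."

Check: Count peaks placed by both, either alone, and neither. Make sure shared placements agree, review flanking gene order for several recovered peaks, and retest with a stricter aligned-base minimum. Recovering around half of the failures is plausible, but that proportion is poorly established and cannot serve as a correction factor.

If no second alignment is available, describe the failures as "not mapped by liftOver" and state that they probably overstate non-alignable sequence.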